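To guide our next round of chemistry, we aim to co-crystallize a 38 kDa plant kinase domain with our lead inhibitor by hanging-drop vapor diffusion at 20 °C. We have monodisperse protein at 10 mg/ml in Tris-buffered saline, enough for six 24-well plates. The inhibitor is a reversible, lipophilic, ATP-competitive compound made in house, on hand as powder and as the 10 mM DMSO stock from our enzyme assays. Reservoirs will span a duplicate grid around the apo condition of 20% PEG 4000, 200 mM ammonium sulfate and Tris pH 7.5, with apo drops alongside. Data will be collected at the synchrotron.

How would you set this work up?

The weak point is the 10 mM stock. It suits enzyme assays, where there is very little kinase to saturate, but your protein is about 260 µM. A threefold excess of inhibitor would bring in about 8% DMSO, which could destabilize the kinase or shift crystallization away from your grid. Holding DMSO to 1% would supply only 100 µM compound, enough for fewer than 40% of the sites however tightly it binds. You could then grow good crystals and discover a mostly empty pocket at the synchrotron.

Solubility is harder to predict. A clear stock shows only that the compound dissolves in neat DMSO, and enzyme assays usually need very little of it in water. The useful question is whether it stays dissolved at several hundred micromolar in a drop containing ammonium sulfate. For a lipophilic molecule it may well not, however strong the original stock. Heavy precipitate could prevent crystals, while lowering the dose brings back the empty pocket.

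Since you have powder, you can change the carrier. A nonionic surfactant forms micelles that should survive dilution and may keep the inhibitor available, though your kinase's tolerance of it is unknown.

I would prepare one stock in a surfactant such as Kolliphor EL, thinned with ethanol, and another at 50 mM in DMSO. Give each one plate of the grid at the same threefold excess, with matching vehicle in the apo drops. Add drops without protein, where precipitate would point to the compound. Use the other four plates to refine whichever performs better, and check an omit map before guiding chemistry.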